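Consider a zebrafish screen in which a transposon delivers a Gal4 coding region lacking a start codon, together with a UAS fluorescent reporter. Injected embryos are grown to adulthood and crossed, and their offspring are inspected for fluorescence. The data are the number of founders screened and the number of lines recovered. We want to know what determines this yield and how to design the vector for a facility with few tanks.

The usual approach is to choose attenuated Gal4-FF to avoid toxicity, but this overlooks that an insertion is recovered only if it can be seen.

Write the expected number of lines as N × t × d. Here N counts founders, t is transmitted in-frame traps per founder, and d is the fraction bright enough to detect. Since Gal4 cannot start its own translation, its abundance depends on the trapped gene, and fusion may further hinder it. Weakening the activator can therefore push d toward zero, where a modest increase in N achieves little. If N founders give no lines, the 95% upper limit on yield is about 3/N.

The offsetting benefit is doubtful, because Gal4-VP16 fusions have not shown the overt toxicity of overexpression. Gal4-VP16 is thus the default, yielding roughly one line per seven selected founders.

This mechanism is inferred, with support from only one backbone, so check brightness before raising fish. Inject each candidate beside Gal4-VP16, using about 25 pg of plasmid with and without 25 pg of transposase mRNA. Image at three days under identical settings. Require dark controls, redesign dimmer vectors, and raise the brightest 20–30%.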